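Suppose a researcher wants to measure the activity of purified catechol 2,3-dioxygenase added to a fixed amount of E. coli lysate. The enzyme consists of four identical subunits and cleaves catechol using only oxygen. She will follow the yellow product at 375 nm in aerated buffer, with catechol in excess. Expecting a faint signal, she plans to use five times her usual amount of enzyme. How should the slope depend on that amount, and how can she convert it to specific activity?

An initial rate is proportional to the concentration of complete, working catalysts in the cuvette. Whether more protein gives more signal therefore depends on what each added molecule needs in order to work.

For a multicomponent oxygenase that draws its partners from lysate, the partner supply stays fixed as oxygenase is added, and proportionality can fail. The iron-deficient oxygenase of isoprene monooxygenase even gives a lower total rate in propyne-treated lysate at 0.25 mg per mg of lysate protein than at 0.1.

Catechol 2,3-dioxygenase, however, needs only catechol and oxygen. It takes no ferredoxin, reductase or coupling protein from the lysate to complete a turnover, so each active molecule added is a whole catalyst. At fixed substrate concentrations,

v = v₀ + k[E],

where v₀ is the background rate, [E] is the added enzyme concentration and k is a constant for those conditions. By the Beer-Lambert law, the absorbance slope is εlv, where ε is the product's molar absorption coefficient and l is the path length. Subtracting the background leaves

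net slope = εlk[E].

Five times the enzyme thus gives five times the net slope, and the usual procedure follows.

1. Hold lysate, catechol, pH, temperature and total volume constant.
2. Record a blank containing lysate and catechol without added enzyme.
3. Add the enzyme and fit the early, straight part of the trace, before catechol or oxygen runs low.
4. Subtract the blank slope and divide by εl, using ε for the assay pH, to obtain the rate in moles per liter per minute.
5. Multiply by the reaction volume in liters and by one million, then divide by the milligrams of added enzyme, to obtain µmol per minute per mg.

She should use the fivefold larger amount as planned.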